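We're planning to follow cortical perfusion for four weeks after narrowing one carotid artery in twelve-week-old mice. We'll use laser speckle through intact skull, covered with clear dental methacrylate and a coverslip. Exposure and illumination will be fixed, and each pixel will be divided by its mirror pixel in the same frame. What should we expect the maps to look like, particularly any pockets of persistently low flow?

The familiar concern is that speckle gives poor absolute flow values across days, but you are using a ratio within each frame.

That ratio does assume an equally good view of both sites, through a covering that cures on its own. Whenever hardening can't be postponed, air pockets and drying faults may be sealed in, and they then affect the same locations in every measurement.

In speckle flow maps these defects look black, just as poorly perfused tissue does. On top of any broad, real reduction, you may therefore see sharply bounded pockets that never recover. A cement flaw on the narrowed side would imitate chronic ischaemia. One on the other side would shrink your denominator and suggest excess flow. This isn't inevitable: results differ among laboratories, and practised groups report months of use from Metabond.

I would build the windows with NOA61 alone, because you can remove defects for as long as you need before UV curing. Leave the bone chemically untreated. Apply a little at the centre, lower the glass, fill from the edge, and clear every bubble under magnification. Cover the eyes and cure until solid, around two to five minutes at 310–330 nm, avoiding longer exposure because of heat.

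Then check each window before narrowing the artery, when a black patch can't be blamed on your intervention, and inspect it weekly afterwards. Drop any obscured pixels, together with their mirror pixels, from the ratios.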